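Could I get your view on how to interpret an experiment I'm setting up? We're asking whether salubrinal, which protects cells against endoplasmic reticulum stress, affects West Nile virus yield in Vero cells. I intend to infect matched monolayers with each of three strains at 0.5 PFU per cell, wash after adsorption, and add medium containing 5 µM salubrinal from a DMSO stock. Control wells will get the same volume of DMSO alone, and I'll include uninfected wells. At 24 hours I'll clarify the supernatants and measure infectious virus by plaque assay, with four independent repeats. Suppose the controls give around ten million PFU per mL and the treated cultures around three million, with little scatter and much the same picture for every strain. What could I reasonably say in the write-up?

I start by asking what separates the treated samples from the controls, apart from the drug's action during infection. The monolayers, inoculum, wash and DMSO are matched, and salubrinal arrives after adsorption, so initial attachment should be the same.

One thing that doesn't cancel is that only the treated supernatants carry salubrinal into the plaque assay. Could it suppress plaques there? At these titres I would be counting wells diluted roughly ten-thousandfold to a hundred-thousandfold, which leaves 0.5 nM or less before the overlay. That is far below its micromolar working range, so I can dismiss carryover.

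Next I wonder whether the treated cells are simply poisoned. To explain a 70% fall, toxicity would have to remove or disable much of the productive monolayer within a day. Five micromolar is a low dose for salubrinal, which is commonly tolerated at several times that, so I think this unlikely. A viability reading on uninfected wells with and without drug would document it. Salubrinal does sustain eIF2α phosphorylation and can restrain translation, but that is its intended pharmacology and a plausible route to lower yield.

I would write that 5 µM salubrinal, added after adsorption, reduced infectious West Nile virus yield in Vero cells at 24 hours by about threefold (70%, or 0.5 log10), similarly for all three strains. I would describe this as a modest, reproducible inhibition, consistent with sensitivity to eIF2α signalling, while noting that titres alone do not identify the affected step or show that relief of ER stress caused it.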